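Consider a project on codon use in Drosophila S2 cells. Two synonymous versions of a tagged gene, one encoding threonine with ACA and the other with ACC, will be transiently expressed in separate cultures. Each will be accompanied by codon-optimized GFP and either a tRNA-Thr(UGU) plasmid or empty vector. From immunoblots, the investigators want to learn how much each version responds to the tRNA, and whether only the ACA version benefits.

A band's intensity is proportional to three things multiplied together: the material loaded, the plasmid delivered, and the protein made per delivered plasmid. The question concerns only the third.

First, call the tRNA's fold effects on that quantity X for the ACA gene, Y for the ACC gene and R for GFP.

Second, divide each target band by GFP in its lane. Shared loading and delivery drop out. Comparing tRNA with empty vector then yields X/R and Y/R.

Third, notice what has been lost. If Y/R equals 1, the ACC gene might be unresponsive, or it might have risen exactly as much as GFP. Those possibilities give opposite answers to whether only the ACA version benefits. R has to be measured.

It is tempting to set R to 1 whenever a reporter has few ACA codons. That reasoning fails in transiently transfected HEK293 cells, where tRNA-Thr(UGU) raises a codon-optimized GFP that uses ACC almost exclusively. Fly cells may or may not share the response, so begin with a loading reference here.

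Fourth, define Q as a band's intensity divided by total protein in its lane. This removes loading. It retains delivery, which is why Q must be averaged over independent transfections.

Fifth, calculate for each of the three proteins:

Fold change = average Q with tRNA / average Q with empty vector

These are separate estimates of X, Y and R, each relative to total protein.

Sixth, transfect S2 cells with GFP but neither target, together with the maximum tRNA dose or a matching mass of empty vector. Compare Q in independent replicates. A difference that repeats rules out assuming R equals 1. GFP qualifies as a denominator only if it holds steady with the tRNA and with the targets.

For this project, present all three fold changes, and use Y itself to decide whether the ACC version benefits.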